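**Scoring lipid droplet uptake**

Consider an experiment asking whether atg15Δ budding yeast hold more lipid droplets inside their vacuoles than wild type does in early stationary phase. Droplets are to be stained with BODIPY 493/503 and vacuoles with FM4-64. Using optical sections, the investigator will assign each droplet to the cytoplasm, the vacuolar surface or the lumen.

All three assignments require that the red dye has reached the vacuole. The half-hour chase used in log phase is a poor guide, as delivery is described as markedly slower in early stationary cultures. Moreover, atg15Δ cells at this stage lag behind wild type, many showing plasma membrane and punctate staining even after 3 h. How widely this extends beyond one S. cerevisiae background is unsettled. Misplaced outlines could turn a staining difference into an apparent uptake difference.

Apply 2 µM FM4-64 for 5 min, wash, and allow 3 h. Consider working in the culture's cell-free spent medium to prevent refeeding, confirming the interval under those conditions. Then count cleanly rimmed and incompletely labelled cells in both strains at the same age.

When many remain incomplete, a 5 h chase may or may not help. Keep it only if labelling improves, and time the pulses so that imaging ages coincide. If the problem persists, determine viability and report the proportion affected.

Score droplets against FM4-64 when nearly all cells have clean rims. Otherwise, place the vacuole by transmitted light or a validated independent marker.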